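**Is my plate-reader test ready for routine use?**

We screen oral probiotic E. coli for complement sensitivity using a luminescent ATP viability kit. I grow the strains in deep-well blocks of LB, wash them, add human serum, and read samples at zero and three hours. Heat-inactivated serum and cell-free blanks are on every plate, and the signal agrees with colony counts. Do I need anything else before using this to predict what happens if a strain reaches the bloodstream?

**Best answer:** Add a block grown in minimal medium. Agreement with colony counts validates your readout, but both measurements inherit the state of the inoculum. A strain that dies in serum after LB can multiply after M9 glucose, and the shift differs too much between strains for a correction factor.

Wash your starters and dilute them 1:100 into LB and into M9 salts with 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂. Add only supplements that a strain requires. Match growth phase, wash, and go straight into serum. Include sensitive and resistant controls from both media.

Recalibrate luminescence against colonies for each medium, since ATP per cell can change. Then divide the three-hour viable count by the starting count. Don't let the software cap this at 100%, which would hide replication. Judge each strain on its highest value.

Gut-derived cells appear to behave more like M9 cultures, but the support comes from few strains in mice. Check your finalists by plating serum-exposed cells taken, uncultured, from the feces of singly colonized mice.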